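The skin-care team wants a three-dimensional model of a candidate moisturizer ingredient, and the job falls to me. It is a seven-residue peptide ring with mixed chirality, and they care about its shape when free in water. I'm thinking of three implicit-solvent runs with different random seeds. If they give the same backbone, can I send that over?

I could be sending a reproducible but non-native fold. With such rings, reseeded runs agree better than different protocols do, so a match doesn't establish convergence. Mixing protocols dilutes their wrong folds, which tend to differ.

I need four: replica exchange with Amber96/OBC and Amber14SB/OBC, plus simulated tempering with Amber96/OBC and Amber14SB/GBN2. After dropping each run's first 10%, I'll merge equal numbers of 300 K frames, align them, and run HDBSCAN on backbone principal components covering 80% of the variance. The biggest cluster's centroid is near-native for most such peptides, so the team gets that.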